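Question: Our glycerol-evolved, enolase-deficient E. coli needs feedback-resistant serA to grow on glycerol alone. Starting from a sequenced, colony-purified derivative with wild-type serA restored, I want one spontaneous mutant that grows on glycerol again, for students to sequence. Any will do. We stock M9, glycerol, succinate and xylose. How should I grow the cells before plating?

Best answer: Carryover of the evolved parent is the obvious concern, but you have purified and sequenced your starting clone.

The customary preculture, glycerol plus succinate, exposes dividing cells to the substrate on which they will later be selected. That can give better users a head start, and in this strain it probably enriches new serA mutants. Someone testing whether the evolved allele is necessary could be misled, and should use xylose plus succinate.

You, however, will accept any mutant, and aren't measuring a rate. One that arises in the flask serves as well as one that arises on the plate. Grow the cells in M9 with glycerol and 40 mM succinate, wash, and plate on 20 mM glycerol. Restreak a colony and give it to your students.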